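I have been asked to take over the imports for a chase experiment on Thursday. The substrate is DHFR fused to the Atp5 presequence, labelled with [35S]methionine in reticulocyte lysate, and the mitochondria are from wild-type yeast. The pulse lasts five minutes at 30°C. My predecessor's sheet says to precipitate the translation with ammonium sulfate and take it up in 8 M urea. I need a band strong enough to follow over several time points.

The presequence is Atp5, which is short and known to be weak. That settles how I treat the lysate. With Oxa1 or Su9 I would skip the urea, since denaturation can lower their import, probably by removing targeting factors that strong presequences collect during translation. Atp5-DHFR has little such help to lose, and it imports better after this treatment. I will follow the sheet.

I will precipitate, dissolve the pellet in 8 M urea, and meanwhile warm 50 µg of mitochondria per sample for ten minutes at 30°C with 2 mM ATP and 2 mM NADH. The precursor goes in last, diluted about fiftyfold, with immediate mixing. At five minutes I will dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

To measure the starting load, I will digest a portion with 100 µg/ml proteinase K for 30 minutes on ice. I also need a tube without membrane potential, so that protease-resistant DHFR outside does not count as import. If the band is faint, I will scale up the translation.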